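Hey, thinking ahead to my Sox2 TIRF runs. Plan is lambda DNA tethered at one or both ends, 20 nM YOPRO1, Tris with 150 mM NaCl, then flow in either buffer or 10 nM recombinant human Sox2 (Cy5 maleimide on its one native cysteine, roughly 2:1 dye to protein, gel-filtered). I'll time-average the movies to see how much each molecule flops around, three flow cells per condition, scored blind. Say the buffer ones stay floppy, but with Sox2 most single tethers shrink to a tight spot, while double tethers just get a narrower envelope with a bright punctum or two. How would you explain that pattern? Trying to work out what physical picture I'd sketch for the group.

The two tether geometries differ in how much DNA is available to pull in. A single tether has a free end, so if Sox2 bridges distant segments and associates with other bound Sox2, it can gather nearly the whole molecule into one spot. A double tether can only give up its slack. As DNA enters a cluster, tension rises in the remainder, damping sideways motion and eventually stalling growth. That gives you a punctum or two on a taut strand.

Could YOPRO1 or the illumination do this? Your buffer molecules get both and stay floppy, and photocleavage would snap double tethers instead of tightening them. Simple coating and stiffening wouldn't explain the collapse or the puncta either. I'd expect the bright DNA spots to coincide with Cy5.

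I'd sketch Sox2 and DNA condensing together, with each cluster acting as a reel. Draw a ball at the anchor for the single tether, and a bead on a tight string for the double tether, with arrows showing DNA being pulled into the bead.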